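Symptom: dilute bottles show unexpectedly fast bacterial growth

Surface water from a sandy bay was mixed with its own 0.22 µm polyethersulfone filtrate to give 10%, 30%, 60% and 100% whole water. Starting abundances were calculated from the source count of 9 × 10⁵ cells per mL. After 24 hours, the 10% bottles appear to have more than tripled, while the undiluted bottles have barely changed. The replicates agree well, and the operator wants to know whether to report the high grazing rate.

The likely cause is an underestimated starting count. An intact polyethersulfone membrane commonly passes 9-15% of coastal prokaryotes, mostly small ones.

Recalculate first with N₀ = N × [D + (1 − D) × f], where N is source abundance, D is the whole-water fraction and f is passage. With f = 0.12, the 10% bottles began near 1.9 × 10⁵ cells per mL, about twice the assumed value. This removes roughly 0.7 per day from their growth. Refit ln(Nₜ/N₀)/t against the unchanged D values, and the grazing estimate will fall too. Repeat with f = 0.09 and 0.15, and label the result provisional, since this range comes from few coastal sites.

On the next run, count every mixture at time zero and use those counts. Measure f as the filtrate count divided by the source count, including dim cells, and incubate a filtrate-only control without subtracting it. If you need cleaner diluent, try a 0.1 µm filter and recount. Cleaner diluent also limits the shift towards small taxa such as Pelagibacterales.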